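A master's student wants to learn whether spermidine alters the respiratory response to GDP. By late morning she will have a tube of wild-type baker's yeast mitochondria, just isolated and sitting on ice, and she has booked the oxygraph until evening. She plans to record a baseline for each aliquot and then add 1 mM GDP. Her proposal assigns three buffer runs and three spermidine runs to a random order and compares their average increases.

She should report an initial untreated GDP trace on its own and demonstrate a stable response before testing spermidine.

**Question 1. Why is her random order insufficient?**

GDP can raise respiration about 2.3-fold in the opening trace but only about 1.25-fold over the following hours. One group therefore receives an increment roughly five times the rest. If spermidine does nothing, that group still averages 7/3 units against the other's 1. Chance merely decides whether spermidine looks like an inhibitor or an activator.

**Question 2. How should she spend the session?**

She prepares 2 mM magnesium and 10 mM phosphate without phosphorylation inhibitors, then adds 2 mM ATP ahead of 5 mM succinate for a stable baseline. Noting time since isolation throughout, she records the untreated GDP trace that she has already committed to keeping separate.

After 15–30 minutes she starts buffer controls, computing response = rate after GDP − that trace's baseline. Once two successive responses match within her normal repeatability, she interleaves buffer and spermidine in balanced order. Only these runs enter the means. With a signal near 50 nmol O/min/mg, the plateau's scatter should determine how many she needs. A final buffer run checks that nothing shifted.

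**Question 3. Would a shrunken response mean that her mitochondria had failed?**

The drop alone would not show that. She can follow GDP with 1 mM ADP, which should bring plateau respiration to roughly double baseline, although it lowers the large initial rate by about a quarter. Carboxyatractyloside or oligomycin should eliminate GDP stimulation, and these belong at the day's end because residues could mimic the decline.

The cause of the drop is untested, and support is limited to one wild-type strain in one laboratory at 1 mM GDP. Nobody can promise that a delay alone produces the plateau, so her repeated controls must verify it.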